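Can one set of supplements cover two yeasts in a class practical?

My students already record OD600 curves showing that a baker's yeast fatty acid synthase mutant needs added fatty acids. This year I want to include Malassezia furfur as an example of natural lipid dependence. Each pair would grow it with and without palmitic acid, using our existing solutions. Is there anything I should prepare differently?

Give Malassezia its fatty acid in 1% Tergitol NP-40, which is not Nonidet P-40. Dilute a warm, filtered stock of 10 mM acid in 10% Tergitol tenfold. Palmitic and oleic acids then support strong growth, while Tergitol alone supports none.

Your existing solutions may contain Brij-58. That serves the mutant, but lipid-starved M. furfur and M. pachydermatis stay flat in it even with 1 mM acid. Older hints of growth may have been carry-over.

Evidence is limited to one strain each, so rehearse both detergents with and without palmitic acid, starving only the Malassezia for three days beforehand.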